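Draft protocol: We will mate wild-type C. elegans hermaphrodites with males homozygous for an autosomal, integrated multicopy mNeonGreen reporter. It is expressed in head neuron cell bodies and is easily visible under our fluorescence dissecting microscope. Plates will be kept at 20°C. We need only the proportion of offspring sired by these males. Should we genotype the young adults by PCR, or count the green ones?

Comments: This relies on an abundant label, and labels can make contacts of their own that alter where the signal collects. Indeed, mNeonGreen alone forms foci in some worm neurons, probably aggregates. Anyone interpreting puncta would need a tag-only control and another fluorophore, because even single-copy expression leaves some.

Foci may well form here, but you are scoring inheritance. A green neuron shows that the animal received the paternal reporter whether its signal is smooth or speckled, and self progeny have no reporter to cluster. Counting answers the question with less work.

1. Remove the parents after the laying period.
2. Score all offspring as young adults for any green head fluorescence.
3. Divide the number of green animals by the total on each plate.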